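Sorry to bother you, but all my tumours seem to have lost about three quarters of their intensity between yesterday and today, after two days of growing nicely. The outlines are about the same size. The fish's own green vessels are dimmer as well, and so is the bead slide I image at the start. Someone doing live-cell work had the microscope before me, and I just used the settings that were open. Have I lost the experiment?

Almost certainly not. Beads don't respond to anything happening in your fish, so their dimming points to the microscope, and the unchanged outlines are reassuring. The previous user probably turned down the illumination or exposure to protect their cells.

1. Open yesterday's raw file and compare its metadata with today's. Check laser or lamp power, exposure, gain, binning, bit depth, objective, filters and pinhole if there is one. Compare raw pixel values, since display scaling can mislead.
2. Restore yesterday's settings and image the beads. If they're back within their usual range, reimage the fish today and carry on.
3. If they're still dim, look for things the software may not record, such as a neutral density filter, a partly closed diaphragm, a beam splitter or oil on a dry objective. If those are fine, ask the facility to measure the light output.

If you can't reimage, subtract background and scale today's intensities by the ratio of yesterday's bead signal to today's in the same channel. The corrected vessels should then look about as bright as before. Flag that time point as corrected, and use area cautiously, since a fixed threshold will trim dim edges.

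Save your settings as a named preset, and check the bead reading before anaesthetising any fish next time.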